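An RNA imager would naturally assume that a beacon which neither destroys a transcript nor blocks its translation leaves expression alone. Yet such beacons can raise both RNA and protein, depending on dose and cell line, probably by stabilising the transcript.

Yeast researchers trust their fluorescent actin reporter in much the same way. In one shape mutant, it partly repairs the defect, probably by changing actin dynamics, so a helpful supplement may appear useless. In both fields, the starting point has already moved.

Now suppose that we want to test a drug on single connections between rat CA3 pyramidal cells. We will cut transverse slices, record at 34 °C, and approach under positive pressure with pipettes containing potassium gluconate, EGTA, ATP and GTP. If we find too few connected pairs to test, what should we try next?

Ask what reaches the tissue before the baseline begins. Anything delivered with a probe may act on the living target, however healthy that target looks. Our beacon, or reporter, is the stream from the pipette tip, and our baseline is transmission. If that is suppressed, we could spend months changing the slicing angle while passing over connected pairs.

These particular synapses can be masked by patching, possibly because ATP and GTP spill out. You may detect 1% or less where nucleotide-free pipettes or voltage imaging find 4–5%, although the evidence is limited. Unlike the yeast reporter, our pipette has to stay, so change its contents first. Interleave standard and ATP/GTP-free solutions in separate slices, about 500 directions each. Keep pressure low, and use vehicle recordings to distinguish rundown from drug action.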